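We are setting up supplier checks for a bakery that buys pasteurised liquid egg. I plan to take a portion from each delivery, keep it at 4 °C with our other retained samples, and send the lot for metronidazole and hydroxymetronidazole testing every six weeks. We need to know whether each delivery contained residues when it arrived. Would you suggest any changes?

Keeping retained samples chilled for a batch run is common practice, but here it could make a contaminated delivery look clean. In previously frozen homogenate from dosed hens, a month of refrigeration typically removes more than half the metronidazole and roughly three quarters of its metabolite. Traces can become undetectable. Pasteurised egg may lose them at another rate, but you cannot assume it is safe to refrigerate.

Freeze each portion at −20 °C on delivery, and shorten your cycle so that all are analysed within a month. Both compounds last that long in frozen unpasteurised homogenate.

To confirm this for your product, ask the laboratory to obtain several separately prepared, unspiked pasteurised batches with low but clearly quantifiable residues. It should assay both compounds in triplicate, freeze aliquots for your longest delay, and reassay against fresh standards. A decline beyond assay variation calls for checking the assay and shortening storage.

For portions already chilled for weeks, regard positives as minimum amounts and negatives as inconclusive. Start freezing with the next delivery.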